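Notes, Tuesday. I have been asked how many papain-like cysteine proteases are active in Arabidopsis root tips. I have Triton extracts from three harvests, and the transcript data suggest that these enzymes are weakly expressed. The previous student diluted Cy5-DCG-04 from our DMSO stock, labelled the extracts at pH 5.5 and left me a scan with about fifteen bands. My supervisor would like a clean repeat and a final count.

First I should hydrolyse the probe. Standard Cy5-DCG-04 is an ethyl ester, and with scarce proteases in detergent extract, most of its bands can be nonspecific. Diluting it in DMSO leaves the ester intact, and my extracts may not cleave it efficiently. A competitor would identify the background but leave it covering faint targets.

Just before labelling, I will mix 1 µl of 1 mM stock, 8 µl water and 1 µl of 100 mM NaOH. That gives 100 µM probe in 10 mM NaOH and 10% DMSO. It gets one hour in the dark at room temperature and no longer, since base can damage the epoxide and dye.

I will add 0.5 µl of this free acid per 50 µl of extract in 50 mM sodium acetate, pH 5.5, with 2 mM DTT. After an hour, I will heat the samples in reducing SDS buffer, run them and scan.

The evidence is only qualitative and comes from another organism, so I will compare acid and ester at equal loads, each with and without 30 minutes of preincubation in 10 µM E-64. Only competed bands enter my count.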